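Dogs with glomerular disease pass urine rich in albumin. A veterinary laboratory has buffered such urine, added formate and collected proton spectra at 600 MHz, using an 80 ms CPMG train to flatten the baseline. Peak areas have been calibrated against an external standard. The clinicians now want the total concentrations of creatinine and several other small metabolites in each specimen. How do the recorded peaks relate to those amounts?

Begin with one molecule. While free, it tumbles quickly and its transverse magnetization decays slowly. While attached to albumin, it relaxes much faster. If it switches rapidly between these states, with a bound fraction p, it gives one line with the averaged rate:

R₂ = R₂,free + p × (R₂,bound − R₂,free)

The added rate, ΔR₂, has two effects. It drains signal during the echo train, so the area understates the concentration. It also widens the line by B = ΔR₂/π. Because loss and broadening share a cause, B can predict the loss without our knowing p.

To isolate B, note that an observed width combines the free molecule's width, the binding contribution and imperfect shimming. Measure full widths at half maximum in Hz, deconvolving one resolved line per metabolite. Do the same for well-shimmed protein-free standards with identical buffer, temperature and apodization. Formate does not bind, so its change represents shimming alone:

S = formate width in urine − formate width in standard

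B = metabolite width in urine − metabolite width in standard − S

The factor that restores the area must be about one at B = 0 and rise with B. This simple relaxation picture explains the trend, but the working coefficients come from calibration. At 600 MHz and 80 ms:

Total ≈ Visible × (0.9984 + 0.567 × B)

Here, Visible includes dilution. If the widths are 1.55 Hz in urine and 1.00 Hz in the standard, and S is 0.15 Hz, then B is 0.40 Hz and 4.0 mM becomes 4.9 mM. Repeat for each metabolite in each dog. The factor already covers T₂ loss, though it leaves incomplete T₁ recovery uncorrected.

The argument requires fast exchange and a measurable line, and the calibration extends to factors of about three. As the coefficients come from a single spectrometer, check these estimates against methanol-extracted portions of the urine.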